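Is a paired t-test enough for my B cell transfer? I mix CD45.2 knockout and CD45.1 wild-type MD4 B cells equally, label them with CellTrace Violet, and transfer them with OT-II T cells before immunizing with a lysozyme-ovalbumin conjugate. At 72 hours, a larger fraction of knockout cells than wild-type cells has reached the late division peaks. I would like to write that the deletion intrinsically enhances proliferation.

Your paired test can establish only a difference relative to competing wild-type cells. If the knockouts capture more T cell help, their partners may divide less, producing a large gap even when knockout division barely changes. You need to see how those partners behave beside ordinary cells.

1. Repeat the transfer with a parallel group receiving CD45.2 wild-type littermate MD4 cells plus the CD45.1 reference. Keep the reference preparation, ratio, cell doses and immunization identical. Split recipients about evenly, because the key comparisons run between mice and are noisier than paired ones.

2. Apply one gate for highly divided cells and record the fraction within each population. Shares of total donor cells will not work, since one must fall whenever the other rises.

3. Plot all four populations. Label the means M for knockouts, Rm for their partners, W for littermate cells and Rw for their partners.

4. Calculate three contrasts with confidence intervals, using mice as replicates and experiments as blocks. M − W is the knockout's change under competition, Rm − Rw is its neighbors' change, and (M − Rm) − (W − Rw) is the corrected gap.

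Look hardest at Rm − Rw. The corrected gap equals the first contrast minus the second, so suppressed neighbors enlarge it just as faster knockouts do. It is sufficient for a claim about relative fitness, but your claim goes further.

Confirm that W resembles Rw and that any reference shift appears in repeat experiments. Regard the reference as steady only if the interval for Rm − Rw rules out a meaningful portion of the gap. You can also increase the knockout proportion to see whether the shift grows, and transfer each genotype separately to see whether the phenotype needs wild-type competitors.

The evidence for this effect comes from a single receptor, HVEM, in mouse B cells, so let your own controls establish its size and direction.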